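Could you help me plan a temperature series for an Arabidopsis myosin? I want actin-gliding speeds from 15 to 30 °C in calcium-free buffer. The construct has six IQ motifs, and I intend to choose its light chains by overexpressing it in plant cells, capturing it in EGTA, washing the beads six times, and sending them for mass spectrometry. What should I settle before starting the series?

A pulldown list comes from proteins that load onto the bait in cells and stay through every wash, so it can omit something the working motor needs. Truncated human myosin-19 is the known example. Heavy washing in EGTA leaves RLC12B enriched but not calmodulin, which may wash off or may be scarce on the overexpressed motor from the outset. Even so, full gliding speed in EGTA takes added calmodulin, and extra RLC12B on top reduces it. It isn't established that this carries over to your plant myosin.

Capture your construct in both 1 mM EGTA and 1 mM calcium, with an IQ-less bait as the reference for each. Carry forward candidates from either buffer, and keep calmodulin under consideration regardless.

Most importantly, hold the temperature fixed and film one preparation in EGTA with and without added calmodulin. Try 4 µM first and adjust from there. Should movement become faster and more uniform, include calmodulin throughout the series, whatever the mass spectrometry says. Should it be good and equally fast either way, start the series without the addition.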